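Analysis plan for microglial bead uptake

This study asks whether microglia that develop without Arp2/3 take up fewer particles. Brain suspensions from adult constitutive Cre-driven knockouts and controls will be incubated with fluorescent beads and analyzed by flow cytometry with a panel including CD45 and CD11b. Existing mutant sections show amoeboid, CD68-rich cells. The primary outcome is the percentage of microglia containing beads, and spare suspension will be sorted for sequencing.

The denominator is the main decision. Microglia will be defined without requiring bright CD11b, because after developmental Arp2/3 loss they can look reactive, remain CD45-low and separate into CD11b-high and much dimmer populations. A conventional gate could measure uptake in only the less altered cells. We will anticipate both populations and assume no CD45 increase from morphology.

Gating will proceed through live cells, singlets and CD45-positive events, followed by exclusion of CD3, CD19, Ly6C and Ly6G. We will inspect the complete CD11b distribution, with background established by a fluorescence-minus-one sample, before fixing boundaries. P2RY12 and TMEM119 can also decline and will not be inclusion criteria.

Where the CD45-low band divides, we will draw high and low CD11b gates. Each mouse will contribute the fraction low/(low + high) and the CD45 and CD11b intensities of each gate, since a pooled median would mask the division. Uptake will be reported per gate and overall, as bead-positive cells in both gates divided by all cells in both gates.

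Bulk sequencing will use each population separately. Any single-cell run will use all CD45-positive cells, annotated afterward, to preserve cells with reduced Itgam, high Apoe and Ms4a7, and very low homeostatic expression. We will make no claim about their origin without fate mapping.

To check that dim CD11b is not a product of dissociation or incubation, we will score it in co-stained sections. IBA1 will define the reference cells if it agrees with nuclear PU.1 in mutants and controls. Otherwise, parenchymal PU.1 will define them. Tissue percentages will not substitute for flow proportions, because detection sensitivity differs. Cre-only mice will be included throughout.

Because the expected pattern has narrow support, bead-free aliquots will establish whether our line shows the split or a small CD45 shift. If no split appears, we will analyze one population.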